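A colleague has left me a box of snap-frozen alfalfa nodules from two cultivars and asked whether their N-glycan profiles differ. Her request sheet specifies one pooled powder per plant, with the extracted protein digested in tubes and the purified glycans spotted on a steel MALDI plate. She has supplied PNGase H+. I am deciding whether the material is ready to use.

Frozen nodules worry me when glycans are released on sections, where unfixed glycoproteins may wash away or remain inaccessible. There I would fix in formalin, embed in paraffin and dry directly after acidic retrieval, piloting it first because the evidence is sparse and labs disagree.

Here, however, the protein is extracted and digested in a tube, so nothing has to stay on a slide. Crosslinking would only hinder extraction. I will grind the nodules frozen, digest near pH 2.6 alongside a known glycoprotein control, and profile the glycans as usual.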